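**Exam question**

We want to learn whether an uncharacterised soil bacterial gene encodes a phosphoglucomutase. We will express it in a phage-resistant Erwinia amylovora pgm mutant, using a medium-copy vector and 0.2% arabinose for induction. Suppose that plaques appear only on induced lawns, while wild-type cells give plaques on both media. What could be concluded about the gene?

**Model answer**

The treatment changes the surroundings as well as its intended target, and background effects can then pass for specific ones. Similarly, calcium can appear to regulate a transporter in artificial vesicles even when its calcium sensor is missing, probably because the ions stabilise the membrane.

Here, induction also gives sugar to cells with defective sugar metabolism, so an inactive gene could be annotated as a working enzyme. The wild type, being already sensitive, cannot expose this.

No function can yet be assigned. Arabinose itself reverses this mutant's resistance to certain phages, by an unknown route that leaves bulk exopolysaccharide unrestored. Titer the same phage on empty-vector and gene-carrying mutants, both with and without 0.2% arabinose. Only susceptibility beyond that of the induced empty-vector mutant supports replacement of Pgm function.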